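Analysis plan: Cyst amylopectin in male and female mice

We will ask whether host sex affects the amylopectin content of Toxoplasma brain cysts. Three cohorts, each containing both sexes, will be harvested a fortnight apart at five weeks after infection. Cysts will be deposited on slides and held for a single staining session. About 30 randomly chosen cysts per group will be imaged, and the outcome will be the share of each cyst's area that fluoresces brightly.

Fix all slides for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and hold them in PBS at 4 °C until periodic acid–Schiff staining.

Methanol fixation with storage at −20 °C is excluded because it lowers the fluorescence. Its usual justification, retaining soluble glycogen, applies poorly to insoluble amylopectin. Although the direction of a difference would probably survive, our outcome depends on pixels clearing a set brightness, so both sexes would appear to have smaller reserves. The loss has been described only qualitatively, and no correction factor will be applied. Any slide fixed differently will be reported separately.

One nonsaturating exposure will be used throughout. For each central optical section, the outcome will be the number of pixels above the upper cutoff divided by all pixels in the cyst. That cutoff will start at 50 on an 8-bit scale, be adjusted against pilot histograms and then be locked.

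Because the safe holding time is unknown, sister slides from one preparation will be compared after short and month-long refrigeration.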